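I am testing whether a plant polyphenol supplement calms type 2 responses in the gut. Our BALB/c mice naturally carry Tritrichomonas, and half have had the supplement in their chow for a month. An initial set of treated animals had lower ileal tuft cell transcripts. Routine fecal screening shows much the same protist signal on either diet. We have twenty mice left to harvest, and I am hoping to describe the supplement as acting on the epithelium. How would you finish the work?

First find out whether the supplement reduces Tritrichomonas in the cecum. During protist co-infection, cecal burden can drop while fecal copies stay put, and tuft transcripts follow the cecal value. That evidence is thin and comes from C57BL/6J mice, so you need to check whether it extends to your diet and strain.

At harvest, pair each ileal sample with cecal contents and a fecal sample. Bead-beat about 150 mg of each material, heat it for five minutes at 95°C, and beat it again before purifying DNA. Determine ribosomal DNA copies using a purified amplicon standard curve. Draw separate expression plots for the two sampling sites, then model expression with cecal copies, diet and sex.

Lower cecal copies along a line common to both diets would suggest that the supplement works by reducing the protist. Lower expression at the same burden would support an additional effect, although it would not locate that effect in the epithelium. Skip the shortcuts of ileal qPCR, which is erratic, and cecal succinate, which may stay high while tuft responses fade.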